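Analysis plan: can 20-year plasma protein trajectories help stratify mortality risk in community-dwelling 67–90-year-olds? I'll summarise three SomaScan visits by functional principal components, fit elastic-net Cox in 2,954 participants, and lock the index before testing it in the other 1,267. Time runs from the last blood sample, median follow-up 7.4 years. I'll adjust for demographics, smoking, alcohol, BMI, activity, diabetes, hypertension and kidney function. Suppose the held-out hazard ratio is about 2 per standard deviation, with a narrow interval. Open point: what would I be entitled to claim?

Let's picture ourselves as a plasma protein. We leave the vein, wait beside blood cells, get spun and frozen, then sit for years before meeting an aptamer. We might partly unfold, and the oldest samples wait longest. But to manufacture a hazard ratio of 2, that damage would have to track who later dies. Storage is largely shared within each visit, so it should mostly shift everyone together or add noise.

Now let's be the participant. We have to survive and attend all three visits, but the clock starts at the last draw, so no guaranteed survival is counted as follow-up. We might already be ill that day, with our proteins reflecting it. That would limit a causal claim, but it is legitimate information for prediction, and a few imminent deaths are unlikely to dominate 7.4 years.

With the components and weights both learned in training, we can claim that the index stratifies mortality in held-out participants, with about double the hazard per standard deviation after adjustment for the listed factors. That is internal validation among similar older survivors. Claiming that trajectories outperform the last sample alone would need that direct comparison, and wider use would need an external cohort.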